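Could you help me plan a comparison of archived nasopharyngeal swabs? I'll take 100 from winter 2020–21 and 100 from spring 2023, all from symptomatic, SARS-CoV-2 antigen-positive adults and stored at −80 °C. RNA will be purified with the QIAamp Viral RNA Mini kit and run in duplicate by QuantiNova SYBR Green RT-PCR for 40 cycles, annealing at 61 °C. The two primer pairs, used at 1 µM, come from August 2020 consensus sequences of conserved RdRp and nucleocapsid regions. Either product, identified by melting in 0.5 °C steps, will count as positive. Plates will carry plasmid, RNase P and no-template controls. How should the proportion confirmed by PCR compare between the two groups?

The proportion confirmed should be high and about the same in both groups, roughly 95% or more as a planning estimate.

The main reason is that you are selecting antigen-positive, symptomatic adults. Antigen tests need far more virus than RT-PCR does, so nearly all of these swabs should lie orders of magnitude above your detection limit. RNA keeps well at −80 °C, and the extra two years or so of storage should make little difference to a positive or negative call.

It is natural to wonder whether primers from August 2020 will still recognise the Omicron XBB lineages that dominated spring 2023. Those viruses differ from early ones at roughly 100 of 30,000 positions, with the changes concentrated in spike. Nucleocapsid has a few well-known changes too, but your four primers cover only about 80 to 100 bases in conserved regions, so most or all should still match exactly. A single mismatch away from the 3′ end usually causes little delay, and even a loss of several cycles would leave these samples detectable within 40. Because either product counts, both reactions would have to fail in the same specimen for you to miss it.

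The same reasoning covers melting. A substitution within an amplicon typically moves its peak by less than about 1 °C, leaving it recognisable, and the second product is still available to make the call. Viral evolution is therefore very unlikely to lower the 2023 confirmation rate appreciably.

Run the comparison as planned, with both periods represented on each plate, and report each proportion and their difference with confidence intervals. Expect at most a handful of unconfirmed swabs per group, from false-positive antigen tests or poor specimens. With 100 in each, a gap of two or three is ordinary sampling variation.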